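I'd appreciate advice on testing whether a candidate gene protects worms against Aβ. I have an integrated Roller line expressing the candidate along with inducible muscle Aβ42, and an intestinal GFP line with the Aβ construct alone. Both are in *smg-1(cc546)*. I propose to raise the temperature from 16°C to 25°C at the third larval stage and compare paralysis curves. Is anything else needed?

A quick run could declare your gene protective even if it does nothing. Strains marked with *rol-6* paralyze later than intestinal GFP strains bearing the same construct. This hasn't been rigorously documented or explained, but your design can't separate it from protection.

Get an Aβ-only Roller control, such as CL4176 if the construct matches, and score it alongside your line in repeated assays. That is the most important change.

Then check Aβ at 24 hours after upshift, using 20 μg per lane and 6E10, with the whole lane summed and normalized to total protein. A mismatch leaves the result confounded, while a match speaks only for that time point. Confirm the direction of any effect in an independent GFP pair.

If matching requires new strains, first score and blot existing Aβ-only lines of each marker. With no gap at similar expression, those lines are probably fine to keep. If the gap follows expression, match both expression and marker. If Rollers trail at equal expression, build the matched control before you claim protection.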